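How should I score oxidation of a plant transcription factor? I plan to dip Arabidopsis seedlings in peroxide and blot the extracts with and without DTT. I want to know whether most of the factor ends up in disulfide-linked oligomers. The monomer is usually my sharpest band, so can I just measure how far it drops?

Separate first and reduce afterwards if your unreduced lane loses total signal. Excise that lane, give it 15 minutes in 500 mM DTT at 65 °C, run it across a second, reducing gel and blot. Monomer lands on the diagonal, with former oligomers beneath it.

In peroxide-treated human melanocytes, MITF's monomer band can almost vanish while most protein detected this way ran as monomer. Your factor may or may not do likewise, and reduced extract cannot tell you, because its size differences are gone. Oligomers may be under-recovered, so skip percentages and report which species contain your factor.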